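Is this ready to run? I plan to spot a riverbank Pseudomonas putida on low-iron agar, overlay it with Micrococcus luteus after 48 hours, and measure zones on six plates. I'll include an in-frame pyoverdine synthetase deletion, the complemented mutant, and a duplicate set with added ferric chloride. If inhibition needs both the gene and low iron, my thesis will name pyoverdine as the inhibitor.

Best answer: Most people will ask whether the deletion disturbs neighbouring genes, but your in-frame design and complementation cover that.

I'd question the assumption that a precise alteration has only one consequence. Biological activities often lean on common parts, so removing one can damage another, and the combined loss is then blamed on the first. In some enzymes that load isoleucine onto transfer RNA, a mutation meant to stop proofreading also slows loading at a distant site. Nobody knows why, but the slowdown can pass for lost proofreading.

You intend to remove pyoverdine, and nothing in your plan tracks the strain's other secretions. If a second inhibitor depends on that pathway, it will vanish with the deletion, return with complementation and vanish again with iron. Every control would agree, and your thesis would name the wrong molecule.

Blocking pyoverdine synthesis does remove a separate antimicrobial activity in at least one P. putida strain, although the mechanism and frequency are unsettled. Your plates can therefore establish only a requirement for the gene and low iron.

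Before naming anything, bind pyoverdine from filtered supernatant to C18, wash with water, elute with 70% acetonitrile and remove the solvent. Check purity by HPLC, then test it against Micrococcus on the same agar at the levels your strain makes, beside solvent and iron-saturated controls. Also grow the producer in several low-iron media and compare extracts on one assay agar. Abundant pyoverdine without inhibition would argue that it is insufficient.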